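When purifying AAV by anion exchange, people usually treat magnesium as a stabilizer, keep it near 2 mM, and regard CsCl-banded full capsids as uniform. For AAV8, however, magnesium can change what the column separates. With 10 mM MgCl₂, a distinct late peak follows the main full-capsid peak. Without magnesium, the two largely overlap, though the evidence is one unquantified chromatogram comparison. CsCl banding does not remove the late-eluting full capsids.

About four-fifths of the late capsids are empty. Both empty and full ones expose the negatively charged N-terminus of VP1, normally hidden inside the capsid. This is probably the main reason they elute later, with deamidation contributing less.

At matched genome doses, late full capsids transduce fewer HeLaRC32 cells than main-peak full capsids. They are also slightly more deamidated, and which change lowers potency isn't established. The advice below applies either way.

The magnesium effect is seen with HEK293-derived AAV8 on a CIMmultus QA monolith at pH 9.0. The usual level can still be right elsewhere: AAV9 gives a late peak with exposed VP1 at 2 mM MgCl₂ on a QA HR monolith. Lower potency isn't established for other serotypes or in vivo.

1. For AAV8, start with 10 mM MgCl₂ in 20 mM Tris-HCl at pH 9.0 with 1% sucrose and 0.001% poloxamer 188. Dilute the load in this buffer without magnesium, and elute with a linear NaCl gradient.
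2. If your buffer already contains magnesium, run one lot at both your usual level and 10 mM, because whether 2 mM is enough for AAV8 isn't established. Adopt 10 mM if the late peak separates better, and otherwise keep your usual buffer.
3. If the late peak remains unresolved, or your serotype or column differs, the first thing to try is a screen of 2, 5 and 10 mM MgCl₂.
4. Collect the main and late peaks separately. Exchange them promptly into neutral buffer, because days at pH 9.5 and 25°C promote deamidation and make main-peak particles elute later. Measure genomes and empty capsids in each, and compare transduction at matched genome doses.

Excluding the late AAV8 peak costs roughly a tenth of the loaded genomes and removes empty capsids, but how much it improves the pool's potency isn't established. Leave it out unless you need the yield, it transduces equally well, and the combined pool meets your empty-capsid limit.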